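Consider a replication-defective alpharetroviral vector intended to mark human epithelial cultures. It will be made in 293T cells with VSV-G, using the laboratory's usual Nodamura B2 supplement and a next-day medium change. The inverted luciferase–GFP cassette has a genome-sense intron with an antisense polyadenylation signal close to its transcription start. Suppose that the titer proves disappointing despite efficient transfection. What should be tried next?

This scheme layers a countermeasure on top of a preventive step. When such a scheme underperforms, the instinct is to strengthen the countermeasure. Yet if prevention is working, the extra layer may be supplying nothing except side effects, and subtraction is the more informative experiment.

The intron is there to stop double-stranded RNA from forming, and B2 to blunt the cell's reaction to it. Ecotropic γ-retroviral vectors with this intron yield less when B2 is added, for reasons that may involve its binding to the genome. Whether an alpharetroviral vector behaves likewise is unknown. If it does, raising the B2 dose could deepen the loss and prompt a needless redesign.

First, then, take B2 out. Make at least three paired preparations, substituting empty plasmid on one side, and titer below 20% positive cells. A penalty should appear as consistently higher titers without B2. Leave it out unless it clearly helps.

If yield stays low, check for splice sites flanking the packaging signal, which could compete with the intron's. Then consider that VSV-G lets progeny enter the producers, where copies that have lost the intron may restart double-stranded RNA formation. Test this separately, giving 20 nM bafilomycin A1 for the three hours before the medium change.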